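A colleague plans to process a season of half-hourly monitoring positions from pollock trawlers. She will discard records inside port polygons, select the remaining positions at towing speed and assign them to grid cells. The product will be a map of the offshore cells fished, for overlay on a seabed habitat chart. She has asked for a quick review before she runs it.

Port polygons cause trouble when they are used to count or time trips, because a call with no in-port record can be missed and two trips joined. Her product, however, is a map of offshore positions. A towing position falls in the same cell whichever trip it belongs to, so trip boundaries never enter the result. The polygons only have to remove harbour records, and they do that adequately. Reconstructing port calls would add nothing to this map. She should run the analysis as planned.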